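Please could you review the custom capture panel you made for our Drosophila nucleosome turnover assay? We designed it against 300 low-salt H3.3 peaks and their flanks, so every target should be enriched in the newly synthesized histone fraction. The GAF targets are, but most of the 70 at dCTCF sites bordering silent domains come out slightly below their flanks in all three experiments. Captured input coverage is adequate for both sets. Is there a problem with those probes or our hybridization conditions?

The probes and hybridization are probably fine. Adequate input coverage shows that the dCTCF targets are being captured, and probe efficiency should largely cancel when you divide the new-histone signal by captured input. I can't inspect the design from here, but these results don't call for a redesign.

The weak point is the expectation that every low-salt H3.3 peak turns over rapidly. Salt solubility and H3.3 content don't measure exchange rate. In cultured Drosophila cells, H3.3 and turnover rise together at GAF sites, but at dCTCF-bound H3K27me3 boundaries, low-salt H3.3 tends to peak where turnover is below that of neighboring chromatin. Your results fit that pattern, so analyze those 70 targets as their own class and keep GAF sites as positive controls. The size of the dip is uncertain, and it needn't appear at every site.

First, check that each target and flank is normalized to its own matched input, using nucleosome-sized fragments, since dCTCF sites are often nucleosome depleted, which alone could lower the signal. Then score the active and silent flanks separately, because a transcribed neighbor can make an ordinary site look low. Also see whether the deficit tracks probe GC content or repeats, which would point back to a technical cause. If the panel includes dCTCF sites away from boundaries, compare those too, as they aren't expected to show the mismatch.

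To test the panel directly, run qPCR on uncaptured new-histone and input material at about five dCTCF boundary sites, their flanks and two GAF sites. If the difference is too small for qPCR, sequence an uncaptured library pair and average across all 70 sites. If the dip persists, keep your conditions and run a labeling time course. If it disappears, compare capture pools and PCR duplication before changing probes.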